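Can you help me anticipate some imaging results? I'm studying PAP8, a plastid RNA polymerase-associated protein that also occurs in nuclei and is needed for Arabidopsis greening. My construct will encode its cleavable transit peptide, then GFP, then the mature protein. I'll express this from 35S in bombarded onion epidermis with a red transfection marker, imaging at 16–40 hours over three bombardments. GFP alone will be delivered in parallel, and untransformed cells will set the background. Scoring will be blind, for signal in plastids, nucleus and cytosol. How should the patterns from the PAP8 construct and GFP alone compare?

The PAP8 fusion should appear in plastids and the nucleus, with relatively little cytosolic signal. GFP alone should fill the cytosol and nucleus but stay out of plastids.

Could GFP ahead of the mature protein disrupt this? It would have to mask targeting information, but the transit peptide still leads, GFP imports readily into plastids, and PAP8's own sequence remains intact to direct nuclear entry. Impaired partner binding would matter for rescuing greening, but you are only scoring location.

The expected contrast therefore holds. Both constructs will label nuclei, since free GFP diffuses in, so the distinguishing features are the fusion's fluorescent plastids and higher nuclear-to-cytosolic ratio.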